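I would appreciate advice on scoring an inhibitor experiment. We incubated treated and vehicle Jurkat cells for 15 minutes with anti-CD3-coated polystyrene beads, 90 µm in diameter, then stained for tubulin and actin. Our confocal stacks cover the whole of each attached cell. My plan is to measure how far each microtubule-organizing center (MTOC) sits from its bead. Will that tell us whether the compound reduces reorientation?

The detail that matters is the 90 µm diameter. With beads of around 4.5 µm, Jurkat cells can take the whole particle inside, where it may sit beside the MTOC without any surface synapse. That would be a reason to stimulate on coated glass. A cell only 10–12 µm wide cannot enclose one of your beads, however. It spreads on the bead much as it would on a flat surface, so go ahead with your measurement.

Choose fields at random and score every attached cell, aiming for at least 70 per treatment. Measure the shortest three-dimensional distance from the MTOC to the bead's surface, and note whether the MTOC lies over the middle of the contact. Also divide that distance by the cell's thickness along the same direction, since a compound that alters spreading can change the raw distance.

If you want a percentage of polarized cells, set the threshold using cells on adhesive, non-activating beads of equal size. Consistently larger normalized distances in treated cells, across independent experiments, would support reduced reorientation.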